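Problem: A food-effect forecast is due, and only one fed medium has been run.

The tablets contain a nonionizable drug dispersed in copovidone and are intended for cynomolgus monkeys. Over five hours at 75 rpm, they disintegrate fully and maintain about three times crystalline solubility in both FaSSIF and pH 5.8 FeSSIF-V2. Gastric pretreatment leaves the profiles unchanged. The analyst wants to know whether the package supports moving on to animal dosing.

Check first whether the carrier needs a particular pH to dissolve. That determines whether one fed medium can stand in for the fed intestine.

A single run at pH 5.8 can mislead with enteric carriers, especially HPMCAS-HF. Intestinal pH in fed monkeys reportedly extends down to about 5, where that polymer stays largely solid and trapped drug can crystallize. Such tablets need runs from pH 5.0 to 6.0 and an examination of the residue, because exposure may turn out lower and much later than expected.

These tablets use copovidone, a neutral polymer that dissolves throughout that interval. The drug does not ionize either, so neither component gives a reason for release to collapse at pH 5.0. The additional media are unnecessary.

Accept the existing profiles. Report dissolved concentration divided by crystalline solubility for each medium, and state that supersaturation persists under both conditions, with no sign of impaired fed release. Then proceed to the ordinary fed/fasted crossover. A meal can still shift absorption through slower stomach emptying or solubilization by bile, and the animal data will measure that.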